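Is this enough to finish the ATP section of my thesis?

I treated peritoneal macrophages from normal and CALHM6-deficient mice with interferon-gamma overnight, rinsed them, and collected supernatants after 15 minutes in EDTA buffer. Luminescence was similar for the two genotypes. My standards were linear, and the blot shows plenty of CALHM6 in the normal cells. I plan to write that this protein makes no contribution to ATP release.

Hold off on that sentence, because your assay could give this result either way. Withdrawing calcium briefly triggers ATP release through CALHM1, but does not detectably do so for CALHM6. The likeliest explanation is that CALHM6 sits internally until recruited, and a whole-cell blot cannot reveal that.

Repeat the experiment with fresh, resting macrophages:

1. Put about 150,000 in each well of a 48-well plate, in chelator-free medium with its usual calcium.
2. Give every well 1 mM ARL 67156 to preserve released ATP.
3. At the same moment, give half the wells of each genotype 50 µg/ml poly(I:C) and 100 ng/ml LPS.
4. Allow three undisturbed hours at 37°C, without rinsing.
5. Measure supernatant ATP against medium-matched nanomolar standards, and check LDH for cell damage.

Work out stimulated minus unstimulated ATP for each genotype, then subtract the deficient cells' value from the normal cells' value.

If only primed cells remain, still include both stimuli and pilot several collection times, since that variation is untested. The recipe has limited support, and what actually opens CALHM6 is unknown.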